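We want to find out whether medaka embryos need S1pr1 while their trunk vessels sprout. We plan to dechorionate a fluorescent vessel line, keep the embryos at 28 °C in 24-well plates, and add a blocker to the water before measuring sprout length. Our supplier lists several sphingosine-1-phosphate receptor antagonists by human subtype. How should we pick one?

Those listings describe one species, and you will be dosing another. A drug's preference among related proteins can shift when it moves to a different animal, perhaps because the proteins have diverged or because little drug gets in. You could then credit S1pr1 with another receptor's work.

For medaka this is only a suspicion, but in zebrafish the labels do mislead. TY52156, sold against S1PR3, acts selectively on S1pr1 at 100 µM. At 50 µM, the S1PR1/3 antagonist VPC23019 appears to block four receptors, while the S1PR2 antagonist JTE013 fails to rescue S1pr2 overexpression.

Make your own assignments for medaka. Inject each medaka receptor's mRNA separately at the one-cell stage, adjusting the amount until it gives a reproducible defect. Treat with each candidate or vehicle, count affected embryos, and take the drug and dose that rescue S1pr1 alone.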